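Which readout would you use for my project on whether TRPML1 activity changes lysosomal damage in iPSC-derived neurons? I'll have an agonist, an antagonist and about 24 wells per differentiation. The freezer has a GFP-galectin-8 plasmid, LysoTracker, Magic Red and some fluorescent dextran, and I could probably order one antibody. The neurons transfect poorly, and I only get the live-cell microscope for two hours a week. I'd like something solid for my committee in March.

I'd spend the antibody on galectin-3 and count endogenous puncta in fixed neurons. It reports membrane rupture, though it can miss small lesions, and needs neither transfection nor live imaging. Neuronal galectin-3 can be low, so check expression data for your neurons before ordering, and make dextran release your main readout if it's scarce.

First, pilot LLOMe at about 0.25 to 1 mM for one hour and pick a dose giving an intermediate response, so you can see protection or worsening. Then run vehicle, agonist and antagonist, each with and without LLOMe, in four wells apiece. That uses your 24 wells. Add the drugs 30 to 60 minutes beforehand, with matched DMSO.

Score puncta per soma blind, across at least three differentiations, and treat each differentiation as one replicate. Exclude any glia, whose galectin signal can dominate. If the agonist has an effect, test whether the antagonist blocks it.

Use your live slot for dextran release as supporting evidence, loading overnight and chasing for several hours. It's also your fallback if staining is weak, although small leaks are hard to see.

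GFP-galectin-8 becomes worthwhile as a second marker if you can move it into a lentivirus. Galectin-8 recruitment can depend on local Ca²⁺ leakage at damaged macrophage phagosomes, and TRPML1 releases lysosomal Ca²⁺, so your drugs might change its puncta without changing damage. That's uncertain for neurons and LLOMe, so co-stain for galectin-3 and score the two separately.

I wouldn't base the conclusion on LysoTracker or Magic Red, because TRPML1 activity can alter lysosomal pH and proteolysis without any membrane damage.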